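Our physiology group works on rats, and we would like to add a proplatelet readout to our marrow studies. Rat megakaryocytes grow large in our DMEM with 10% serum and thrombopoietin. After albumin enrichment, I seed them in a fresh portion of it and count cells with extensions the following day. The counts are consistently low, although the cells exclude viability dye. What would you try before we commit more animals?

I would test leaving serum out of the final day. Mouse megakaryocytes make proplatelets almost solely in G1, and taking serum away once they are mature appears to keep them there. More then extend within 24 hours, including marrow cells deprived of the hirudin they usually require. Fresh serum may likewise be holding yours back. This is an extrapolation to rats, and even the mouse findings are inconsistent across labs, so run a pilot.

Leave maturation unchanged, since early arrest could restrict ploidy. As soon as the cells come off the gradient, give them a gentle serum-free wash. Put half directly into warm DMEM without serum and half into complete medium, matching density and thrombopoietin. Do this with at least three independent preparations you already have planned.

Photograph them hourly for a day, and express proplatelet-bearing cells as a percentage of all megakaryocytes. Verify that the extensions are beaded and rich in tubulin. Adopt the switch if the absolute number of producing cells rises and survival remains acceptable.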